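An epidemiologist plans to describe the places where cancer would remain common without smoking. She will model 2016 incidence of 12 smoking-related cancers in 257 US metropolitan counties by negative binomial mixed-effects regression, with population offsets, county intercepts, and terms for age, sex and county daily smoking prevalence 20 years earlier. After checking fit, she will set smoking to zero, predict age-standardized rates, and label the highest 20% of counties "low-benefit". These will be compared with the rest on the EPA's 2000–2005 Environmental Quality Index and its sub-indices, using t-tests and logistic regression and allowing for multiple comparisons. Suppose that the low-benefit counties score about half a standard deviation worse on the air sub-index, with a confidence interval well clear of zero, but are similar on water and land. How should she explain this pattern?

The obvious reading is that counties where these cancers would stay most common without smoking tend to have poorer air, with no comparable difference in water or land.

Could this be smoking in disguise? Differences in measured prevalence are already accounted for, because the groups are defined after its modelled contribution is removed. One prevalence figure does miss intensity and duration, and some of that will remain in the county intercepts. To create this gap, however, the missed smoking would have to be substantial and concentrated in counties with poor air, even among metropolitan counties with the same recorded prevalence. That is possible, but nothing here points to it, and error unrelated to air would tend to blur the contrast. Occupational exposures could also accompany poor air, but they would be part of the non-smoking burden she wants to describe.

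The descriptive reading holds. She should report that low-benefit counties have moderately worse air quality, with air pollution a plausible contributor whose causal share a county-level comparison cannot establish.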